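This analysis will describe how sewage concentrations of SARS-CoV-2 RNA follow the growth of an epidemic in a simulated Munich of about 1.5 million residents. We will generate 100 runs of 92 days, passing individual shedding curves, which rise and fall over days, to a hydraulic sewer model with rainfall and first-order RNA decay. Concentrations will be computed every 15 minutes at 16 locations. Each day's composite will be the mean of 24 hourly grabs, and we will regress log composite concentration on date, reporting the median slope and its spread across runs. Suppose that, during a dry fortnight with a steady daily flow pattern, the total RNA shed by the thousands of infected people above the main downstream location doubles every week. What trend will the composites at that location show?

The composites will double weekly, rising about fourfold over the fortnight. The median slope should be close to 0.099 per day in natural logarithms, or 0.043 in base ten.

With no rain and a repeating flow pattern, dilution, travel time and first-order decay scale each day's signal by the same factor. Hourly grabs weight the day differently from flow-proportional sampling, but that bias is also constant. These effects shift the intercept and leave the slope unchanged. Thousands of shedders largely average out individual shedding curves, so runs with this growth rate should cluster tightly. We will read the fortnight's slope as the growth rate of total upstream shedding.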